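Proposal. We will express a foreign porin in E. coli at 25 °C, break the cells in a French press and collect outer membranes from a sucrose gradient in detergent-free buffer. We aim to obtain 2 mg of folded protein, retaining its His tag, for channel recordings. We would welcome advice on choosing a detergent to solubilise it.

Review. Solubility will be assessed on fractionated material, so I considered whether the fractionation could distort it. Earlier treatments sometimes do: clearing inner membranes with sarkosyl can leave a recombinant porin insoluble in an otherwise effective detergent, falsely suggesting misfolding. Whatever its unknown mechanism, that effect requires exposure to sarkosyl. Your membranes are separated by density and meet no detergent before extraction.

An ordinary screen is therefore appropriate. Rotate equal portions overnight at 4 °C in a few candidates, such as LDAO, octyl-POE and Elugent. Spin at 100,000 × g for an hour, compare supernatants with pellets, and scale up whichever gives the best recovery of folded porin.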